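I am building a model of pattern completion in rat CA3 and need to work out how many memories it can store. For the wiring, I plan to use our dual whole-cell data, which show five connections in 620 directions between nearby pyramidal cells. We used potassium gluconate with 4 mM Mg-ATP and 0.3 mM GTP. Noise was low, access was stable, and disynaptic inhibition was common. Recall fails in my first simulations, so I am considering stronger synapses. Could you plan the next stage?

Check your 0.8% before strengthening any synapses. Pipettes approach under positive pressure, and the ATP and GTP they spill may silence excitatory connections before you record. Clean traces and healthy inhibition cannot exclude this. In rat CA3, a circuit connected at 4–5% can appear to have 1% or less.

1. Run the decisive comparison. Interleave your usual internal with an ATP/GTP-free version in separate slices, matching age, temperature, subregion and spacing. Allow roughly 500 directions per solution to distinguish 1% from 4%. Limit pressure and repeated approaches, and watch for rundown without nucleotides.

2. Divide connections by tested directions for each solution. Calculate the nucleotide-free to standard ratio, with intervals allowing for clustering by animal. A ratio clearly above one indicates masking.

3. Fill and trace the cells. Frequent axon-to-dendrite contacts in unresponsive pairs argue against severed axons, although contacts are not all synapses.

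4. If possible, cross-check without pipettes. Image a sparse, soma-targeted voltage indicator at 1 kHz at room temperature. Use only cells with at least ten spontaneous spikes as sources and targets. Average each target around the source's spikes and normalise to the target's own spike height.

5. Accept responses that start within about 2 ms, rise quickly and decay slowly. Drop noisy directions and those with optical cross-talk, common within 50 µm, from numerator and denominator. Confirm that responses are absent in unconnected neighbours and disappear under AMPA receptor blockade. Weak connections will be missed.

6. Meanwhile, simulate with 0.05 per ordered local pair, probably an underestimate, and report storage capacity across 0.01 to 0.15.

The evidence for masking is thin, its size is uncertain, and the spill mechanism is unproven, so let your own comparison decide. Until then, describe 0.8% as a detection rate with that internal solution.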